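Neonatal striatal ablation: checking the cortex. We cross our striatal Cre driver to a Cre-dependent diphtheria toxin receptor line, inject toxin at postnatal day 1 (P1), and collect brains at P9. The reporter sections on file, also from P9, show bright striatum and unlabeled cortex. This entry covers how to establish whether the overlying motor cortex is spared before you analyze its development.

1. Image the reporter at P1, including cortex. Fluorescence can fade although recombination is permanent, so blank P9 sections cannot establish sparing.
2. Treat faintly labeled populations as possible targets, because killing takes little receptor.
3. Stain for dying cells and microglia daily through P9. Unintended death can peak five or six days after injection, then disappear. That timing rests on one driver, so measure ours.
4. Count each cortical layer against toxin-treated Cre-negative littermates, because a population that looks negative at collection may have lost half its neurons.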